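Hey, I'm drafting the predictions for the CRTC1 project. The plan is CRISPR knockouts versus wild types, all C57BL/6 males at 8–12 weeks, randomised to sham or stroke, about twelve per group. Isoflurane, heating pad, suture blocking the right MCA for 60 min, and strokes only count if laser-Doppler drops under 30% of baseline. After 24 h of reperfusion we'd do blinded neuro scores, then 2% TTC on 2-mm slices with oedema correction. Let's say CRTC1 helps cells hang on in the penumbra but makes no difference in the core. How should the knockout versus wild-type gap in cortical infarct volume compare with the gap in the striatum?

You'd expect the bigger gap in cortex. The striatum is fed by end arteries and is mostly core after 60 minutes, whereas cortical collaterals leave a penumbra where CRTC1 could matter.

That could be undone if lifelong knockout changed body size or circulation enough that the same suture delivered a different insult. But these are young, age-matched males on one background, and every included stroke must meet the same Doppler threshold. That limits differences in occlusion, and nothing here suggests the substantial collateral difference needed to overturn the pattern.

So the prediction holds: knockouts should have larger cortical infarcts than wild types, with little or no gap in the striatum.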